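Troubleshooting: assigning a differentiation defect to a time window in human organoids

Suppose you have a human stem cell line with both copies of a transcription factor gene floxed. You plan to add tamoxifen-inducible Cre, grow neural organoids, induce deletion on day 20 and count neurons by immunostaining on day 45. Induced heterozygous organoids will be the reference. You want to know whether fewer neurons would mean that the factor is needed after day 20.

Comparing induced homozygotes with induced heterozygotes is customary, but it confounds deletion with carrying two engineered copies from day zero. In mice, one floxed Lhx5 allele causes null-like brain defects without Cre, although its loxP sites are intronic, its selection cassette is gone and its RNA is detectable. That gives you reason to test a human line, though it does not predict the answer.

Grow Cre-free fl/fl organoids and the unedited parental line beside both planned groups, with identical drug treatment. Uninduced Cre carriers are no substitute, because inducible Cre can leak. Stain for the factor while the cells that normally express it are present, then count neurons in every group on day 45. Do not let qPCR replace the stain.

If Cre-free homozygotes have parental protein levels and neuron counts, assign defects unique to induced homozygotes to deletion. If they are abnormal, exclude an already deleted allele by PCR, and credit induction only with any further loss. If they match the induced homozygotes, drop the day 20 claim and try an independently engineered line.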